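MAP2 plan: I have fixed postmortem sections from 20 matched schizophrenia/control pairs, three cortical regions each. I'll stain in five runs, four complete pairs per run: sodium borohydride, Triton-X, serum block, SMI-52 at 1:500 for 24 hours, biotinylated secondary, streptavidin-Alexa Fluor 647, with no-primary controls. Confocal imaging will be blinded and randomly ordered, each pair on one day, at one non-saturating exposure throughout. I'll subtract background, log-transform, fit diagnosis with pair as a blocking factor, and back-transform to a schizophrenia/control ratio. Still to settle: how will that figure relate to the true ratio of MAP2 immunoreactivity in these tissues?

With background removed and the detector unsaturated, intensity should be approximately proportional to bound antibody. Staining efficiency could differ between the five runs, but to bias the ratio it would have to favour one diagnosis. Here each case is stained with its own control. If a run stains 30% more brightly, both values are multiplied by 1.3 and their ratio is unchanged. On the log scale, that factor becomes an additive constant absorbed by the pair term. Day-to-day changes in laser output cancel in the same way, while random order and blinding prevent systematic differences in imaging within pairs.

The back-transformed diagnosis coefficient is the geometric mean of the within-pair ratios. Its confidence interval should rest on the 20 pairs, with regions averaged within each brain or treated as repeated measures.

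The figure should therefore estimate the true ratio of MAP2 immunoreactivity in these tissues, within sampling error. A value of 0.70 would mean about 30% lower immunoreactivity in the schizophrenia tissue.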